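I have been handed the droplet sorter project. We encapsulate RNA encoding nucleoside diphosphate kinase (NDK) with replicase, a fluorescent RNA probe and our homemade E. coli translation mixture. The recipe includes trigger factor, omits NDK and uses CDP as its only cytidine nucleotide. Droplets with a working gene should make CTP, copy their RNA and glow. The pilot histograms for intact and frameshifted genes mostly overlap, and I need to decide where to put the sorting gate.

A droplet's fluorescence reflects all the NDK inside it, whether translated there or carried in with the reagents. With components at micromolar levels, a 0.1% impurity could give every droplet nanomolar enzyme. No gate can separate genes if both already have enough CTP.

My first change will be to leave out trigger factor. Translation can proceed without it, and it can hold on to NDK activity even after stringent purification. That observation comes from one laboratory, so I will check our stocks by measuring ATP formation from ADP and CTP, with a control lacking CTP for myokinase.

The other tagged proteins need two successive affinity columns with stringent washes. The ribosomes need two washes in buffer containing 0.33 M KCl and 1% Triton X-100, followed by thorough exchange into low salt.

I will then compare the assembled mixture with a blank and 1.6 and 16 nM NDK, and confirm that NDK mRNA stimulates replication in bulk before setting any gate. I expect less translation, so I will reserve some current mixture for expression gels.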